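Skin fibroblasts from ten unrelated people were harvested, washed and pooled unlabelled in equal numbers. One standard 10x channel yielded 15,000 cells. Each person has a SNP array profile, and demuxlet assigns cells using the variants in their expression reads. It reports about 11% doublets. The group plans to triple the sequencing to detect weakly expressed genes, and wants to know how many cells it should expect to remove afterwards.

The expected loss follows from how droplets fill and how their contents are identified.

1. Cells enter droplets approximately at random. At low occupancy, the fraction of occupied droplets holding two cells grows roughly in proportion to loading. A standard chip gives about 0.8% per 1,000 recovered cells, so the total rate here is D = 12%.

2. If a donor supplies a share p of the pool, both members of a pair come from that donor with probability p². Summing over donors gives Σp², which is 0.1 for ten equal shares.

3. Genotypes distinguish only pairs from different people. The visible fraction is therefore D × (1 − Σp²) = 12% × 0.9 = 10.8%. This was fixed at encapsulation, and the reported 11% agrees with it.

4. Calls can exceed that fraction if single cells acquire a false second identity. This is a concern when oligo sample tags are sequenced very deeply and classified by HTODemux or GMM-Demux. One untested explanation is that each tag is judged separately, and depth makes background look positive. With K tags and an independent false-positive rate f, the share of singlets miscalled would be 1 − (1 − f)^(K − 1).

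5. These fibroblasts were pooled unlabelled, so there are no tag counts or tag thresholds for that problem to act on. Demuxlet compares how well one donor or a pair of donors explains the alleles across many sites. Additional expression reads cover more informative sites and generally sharpen that comparison.

The group should therefore sequence as planned and keep its pipeline. It should merge the runs, rerun demuxlet against the array profiles, apply routine quality filters and remove the mixed-donor barcodes. Those should number about 0.108 × 15,000, or roughly 1,600, leaving about 13,400 barcodes before other filtering.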